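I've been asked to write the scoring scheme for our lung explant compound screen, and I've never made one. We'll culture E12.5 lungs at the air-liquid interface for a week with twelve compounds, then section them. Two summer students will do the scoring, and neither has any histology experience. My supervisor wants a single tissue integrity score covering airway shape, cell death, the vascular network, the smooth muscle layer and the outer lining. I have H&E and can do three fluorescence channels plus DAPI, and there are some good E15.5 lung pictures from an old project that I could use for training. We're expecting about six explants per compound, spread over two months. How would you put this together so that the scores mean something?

I'd score the features separately and combine them afterwards, since one overall impression would hide what each compound does. Expect to drop the outer lining: its usual markers, WT1 and ALDH1A2, can both be unreliable after a week in culture, so healthy lungs could score as damaged.

Start with a pilot of vehicle controls and deliberately damaged explants, for example using 1 µM staurosporine for the final day. Build your training pictures from these. The E15.5 images can teach anatomy, but week-old explants are flatter, lack blood flow and often have some central death, so healthy controls would look abnormal beside them.

Use H&E for airway shape and two panels on adjacent sections, both with DAPI: E-cadherin, cleaved caspase-3 and endomucin (more dependable here than KDR), then E-cadherin and smooth muscle actin. Cultures may differ, so try WT1 in the pilot alongside uncultured E14.5 lung. Unless it consistently outlines your controls, record the lining as not assessable. Take three spaced sections per explant at fixed imaging settings.

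Grade each feature from 0 to 3, with a picture and a measurable definition for every grade. For example, smooth muscle coverage around proximal airways could be under 25%, 25 to 49%, 50 to 75% or over 75% of the control value. Make 3 healthiest throughout, allow "unscorable", and measure caspase-positive area in Fiji before converting it to a grade.

Have both students score coded images independently. Practise on twenty, rewriting definitions until weighted kappa reaches about 0.7 and controls score as healthy, and slip in repeats to catch drift.

Spread each compound across at least three litters and runs, always with littermate vehicle controls. Average to one value per feature per explant, then give your supervisor the total out of 12 (15 if the lining passes the pilot) alongside its components.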